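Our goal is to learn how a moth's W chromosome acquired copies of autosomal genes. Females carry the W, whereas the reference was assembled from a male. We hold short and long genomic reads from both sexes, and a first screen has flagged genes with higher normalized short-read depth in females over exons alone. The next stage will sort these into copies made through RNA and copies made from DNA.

No gene will be sorted on that screen alone, because complete W copies with introns too divergent to align would mimic retrocopies. We will first map long reads with a genomic aligner, scoring a DNA duplicate where female excess spans exons and introns and variants cluster in the introns. Since this alignment can miss true retrocopies, we will separately remap candidate, clipped and unmapped reads with splice-aware GMAP. Female-specific reads running directly between exons will support an RNA origin. Genes showing neither pattern will remain unclassified, with only their exon amplification reported.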